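In ChIP-seq of a factor with few binding sites, giving MACS2 every read from a very deep library can lose real peaks. This happens with NLRC5 in mouse T cells, using MACS2 2.0.10 and a much shallower knockout control. With default settings, a library of over 300 million reads yields only about half as many peaks as random subsets of 30 million. The full call misses sites that a biological replicate and ChIP-qPCR confirm, so trusting it because it uses the most data would leave out true targets.

One possible explanation is the depth imbalance between ChIP and control and how MACS2 scales for it. Another is absolute depth, for example through saturation, in which case a deeper control might not help. Subsampling reduces both, so the following procedure applies either way.

1. Draw five random subsets of 30 million reads from the deep ChIP library.

2. Call peaks on each subset and on the full library, using the same control and default settings (q = 0.05).

3. Compare peak coordinates, looking for peaks that recur in the subsets but are missing from the full call.

4. Confirm those peaks with a biological replicate or ChIP-qPCR against the knockout, because subsets share their library's artifacts. If they hold up, your full call is losing sites.

Where this loss occurs, expect the subsets to restore the count to about that of a biological replicate of ordinary depth. Weak sites can still go uncalled, so inspect the tracks at likely targets. To check whether the threshold is hiding reproducible peaks, you can also call the subsets at p = 0.001 with the to-large and no-model settings and a shift size of half the estimated fragment length. Then filter all pairs at an irreproducible discovery rate of 0.01, though this cannot prove that the list is complete.

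Don't assume that the loss carries over to current MACS versions, other callers, factors with many sites or broad marks, or that 30 million reads is the best subset size elsewhere. Check first in your own data, and don't skip the comparison for a very deep library just because its control is closer in depth.

For NLRC5, default calling on a whole library in the low tens of millions of reads works without subsampling, and a very short peak list need not mean that the threshold is too strict.

If the full call contains every peak that recurs in the subsets, keep it and use all your reads. If it lacks recurring peaks that you can confirm, build your peak list from the subsets.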